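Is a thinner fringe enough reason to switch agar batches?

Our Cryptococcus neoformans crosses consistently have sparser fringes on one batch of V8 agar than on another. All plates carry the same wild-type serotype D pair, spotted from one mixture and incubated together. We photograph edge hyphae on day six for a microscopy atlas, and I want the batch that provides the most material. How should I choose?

Most people would compare the day-six fringes and keep the batch with the fuller ones, and that is right here. Measure width at four evenly spaced positions around each spot, note how much of the perimeter bears usable hyphae, and average by plate. Repeat with a fresh mixture, hiding the batch labels while you score, and choose the consistent winner.

You would need more care if you were assigning a role to a deleted gene. Cells without a mating repressor may send out filaments within about 8 hours, only to have a poorer fringe than wild type later. A late measurement can then make the repressor look like an activator. In that setting, direction comes from early onset and the uncrowded interior of a diluted mixture spread on thin agar. Not every lab finds the same pattern, so compare spreads and spots yourself if you move on to mutants.

Your plates all carry one wild-type pair, so no repressor has been lost. The late edge is also exactly the material you want, and measuring it answers your question directly.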